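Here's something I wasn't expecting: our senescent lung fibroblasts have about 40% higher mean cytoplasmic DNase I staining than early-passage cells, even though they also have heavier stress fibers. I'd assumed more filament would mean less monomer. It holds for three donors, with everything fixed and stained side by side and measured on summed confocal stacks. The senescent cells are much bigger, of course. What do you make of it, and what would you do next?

My best bet is that you're seeing more cytoplasm per pixel. A summed projection's mean reflects thickness as well as concentration. However, senescent cells often flatten, so check heights in your existing stacks. If they're no thicker, the increase may well be real, because both monomer and filament can rise when total actin does.

- First, compare background-subtracted intensity per cytoplasmic volume, excluding nuclei generously because DNase I binds DNA.
- Image unstained cells of both ages identically. Lipofuscin autofluorescence could explain much of the difference, in which case subtract it or use a far-red conjugate.
- DNase I also labels filament pointed ends and mitochondria, and senescent cells may have more of both. Extract live sister cultures with Triton in a filament-stabilizing buffer, then fix and stain. Any difference that remains probably isn't soluble monomer.
- If the increase still looks real, blot total, soluble and pelleted actin, normalizing to total protein. This separates more actin overall from a changed F/G balance.

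Include a jasplakinolide control next time to establish how much staining depends on monomer.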